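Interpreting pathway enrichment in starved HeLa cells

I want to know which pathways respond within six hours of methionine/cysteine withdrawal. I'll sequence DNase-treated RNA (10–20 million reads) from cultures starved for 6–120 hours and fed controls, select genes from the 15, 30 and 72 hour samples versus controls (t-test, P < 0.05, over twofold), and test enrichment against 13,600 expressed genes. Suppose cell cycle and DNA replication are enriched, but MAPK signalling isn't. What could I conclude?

Let's put the timescales side by side, roughly. A HeLa cell holds under a femtomole of free methionine and uses one or two per hour, so we expect shortage within tens of minutes, cushioned by protein recycling. Glutathione buffers cysteine for hours. Kinase responses take minutes, immediate-early transcripts such as FOS often rise and fall within two hours, and ATF4 targets rise over two to eight. A cell cycle takes about 24 hours.

Our gene selection starts at 15 hours, so a response that has faded by then never enters the list. By 72 hours, fed cells could have doubled three times while starved cells have largely stalled. That alone could shift hundreds of proliferation genes, however the starvation was first sensed.

We also risk overreading the MAPK result. That pathway works through phosphorylation, so it can be strongly active without its components' transcripts changing twofold.

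We could conclude that cell cycle and replication transcripts change during 15–72 hours of starvation, probably reflecting arrest if they fall. We couldn't say that they respond within six hours, or that MAPK doesn't. For that, we should compare the six-hour samples directly with fed controls, ideally adding 0.5, 1 and 3 hours with matched medium changes and blots for phosphorylated ERK, p38 and JNK.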